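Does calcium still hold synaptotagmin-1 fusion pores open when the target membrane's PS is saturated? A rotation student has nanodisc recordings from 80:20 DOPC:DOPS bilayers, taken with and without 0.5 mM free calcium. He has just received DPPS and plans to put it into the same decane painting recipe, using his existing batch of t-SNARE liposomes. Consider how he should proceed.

He should deposit the lipids from water and apply decane last.

**1. Why change the recipe?** DPPS stays largely undissolved in decane, so painting risks broken or DPPS-depleted membranes.

**2. Why not settle for soluble DOPS?** Its unsaturated chains lack the tight packing he is testing. It serves as the control, prepared identically.

**3. What does he do at the bench?** He mixes 5 µL of 30 mM aqueous lipids with 1 µL of t-SNARE liposomes, vacuum-dries them over the aperture for an hour, rehydrates, presses buffer through the plug, fills the second chamber and reseals by brushing with decane alone.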